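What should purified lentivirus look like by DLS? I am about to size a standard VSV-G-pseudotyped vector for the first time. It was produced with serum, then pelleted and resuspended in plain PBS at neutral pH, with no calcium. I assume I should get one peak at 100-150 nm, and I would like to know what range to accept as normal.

**Best answer:** Your main peak could well be 400-500 nm, although formulations vary. With little serum protein around, this vector clumps even without calcium, so a large peak need not mean dirt. Split your sample into a few dilutions and add graded amounts of serum, staying under pH 7.4. Clusters should break up as the serum-to-virus ratio climbs. Include serum alone, since its scattering can mimic that shift. Then filter a spare aliquot at 0.2 µm. Dispersed vector retains its signal, while clusters get caught, which is why you shouldn't prefilter routine samples.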